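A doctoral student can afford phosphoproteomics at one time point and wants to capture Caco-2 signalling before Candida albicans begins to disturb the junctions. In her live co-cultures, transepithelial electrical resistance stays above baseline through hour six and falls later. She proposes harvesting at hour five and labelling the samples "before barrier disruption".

**Does the curve support that harvest time?**

It does not. Live yeast raise resistance nonspecifically for about six hours, possibly by piling up on the cells. Junction proteins may already be declining by hour four, so she could mistake consequences of disruption for its triggers.

**How should she locate the onset?**

She should run a pilot with 1 mg/mL apical Lucifer Yellow added alongside the yeast. She reads basal fluorescence, F, initially and hourly for seven hours or longer (excitation 425 nm, emission 540 nm), then computes 100 × (treated F(t) − F(0)) / (control F(t) − F(0)). Results consistently over 100 mean leakage, which implicates junctions if a parallel cell-death assay shows intact cells.

**Can she simply harvest just before leakage becomes significant?**

No, because dye accumulates slowly and lags behind the damage. She should also blot membrane-enriched ZO-1 and occludin at two, four and six hours and stain ZO-1 borders. Her harvest belongs before the earliest change in proteins, staining or flux, however high resistance remains afterwards.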